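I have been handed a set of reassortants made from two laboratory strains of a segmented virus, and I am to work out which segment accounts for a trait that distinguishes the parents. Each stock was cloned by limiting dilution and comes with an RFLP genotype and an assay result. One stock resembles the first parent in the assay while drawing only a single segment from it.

That stock carries the argument, so I need to know what it contains. Dilution can deliver several founders, and digests can overlook a second parental version abundant enough for ordinary sequencing to see. Reassortants often carry mutations too. I will sequence all segments from the assayed passage alongside our parents, inspect the raw traces for both alleles at several distinguishing sites, and list any new changes. Then I will plaque-purify again and type and assay several subclones. The assignment stays provisional until the trait follows the segment in verified clones, including independently derived ones.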